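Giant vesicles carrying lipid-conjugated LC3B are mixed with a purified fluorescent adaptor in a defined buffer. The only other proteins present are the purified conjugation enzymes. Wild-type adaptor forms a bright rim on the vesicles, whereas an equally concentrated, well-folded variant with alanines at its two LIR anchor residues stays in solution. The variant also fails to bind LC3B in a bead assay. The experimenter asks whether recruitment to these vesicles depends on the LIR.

Rim fluorescence arises when adaptor molecules occupy sites on the membrane. At low occupancy, each ATG8 species contributes in proportion to its surface density D divided by its dissociation constant K. For free adaptor concentration c, the specific signal is

S ∝ c × Σ(Dᵢ/Kᵢ).

In a human cell, this sum can have six terms. Two alanines may shrink the LC3B term while sparing most others. That is the reason for adding a deletion of the core and C-terminal flank, and measuring both mutants against every paralog, before interpreting cellular activity.

Here the mixture is defined and LC3B is its sole ATG8. Five densities are zero, leaving

S ∝ c × D/K.

The bead assay examined exactly this remaining interaction, so the ordinary comparison is valid. Measure rim intensity at matched LC3B density, subtract the intensity on vesicles lacking LC3B, and calculate S(variant)/S(wild type) across independent preparations. A ratio near zero supports LIR-dependent recruitment to these vesicles, and no further mutant is needed for that conclusion.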